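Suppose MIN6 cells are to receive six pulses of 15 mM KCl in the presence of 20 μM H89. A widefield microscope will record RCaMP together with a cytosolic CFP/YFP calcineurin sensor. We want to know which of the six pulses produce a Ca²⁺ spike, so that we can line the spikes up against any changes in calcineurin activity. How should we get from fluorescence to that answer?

KCl depolarizes the membrane, Ca²⁺ enters, and the indicator converts binding into a change in light. A visible peak thus requires both a spike and a sensor able to report it. With H89 in these cells, the second requirement fails for RCaMP, which stays flat as spiking continues, probably because its affinity is too low.

It follows that the count must come from another sensor, and high-affinity YC-Nano50 does detect these spikes. Because it emits in the calcineurin sensor's colours, express it with RCaMP in separate cells.

Those cells can stand in only if treated alike, so deliver the same six pulses, with H89 applied first and returned after each washout. Run them without H89 too, confirming that both indicators follow.

Solution changes also disturb fluorescence, so define a spike as a reversible, pulse-timed YC-Nano50 rise greater than a buffer-only exchange produces. A saturated sensor cannot rise, so exclude resting saturation before accepting a zero. Score all six pulses this way, and plot them beneath the calcineurin trace as spike occurrence in parallel cells.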